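Lone subunits carry the antibody fragment, while complete three-part assemblies lie bare. This sight, in electron micrographs of HIV envelope protein, suggests that binding breaks the assembly. The likelier explanation is that closed assemblies conceal the site between neighbours.

On blots, the antibody WUE-4 can suggest that cells secrete less of the protein ApoE when they have merely added more sialic acid to it, possibly obscuring the epitope. Both readings turn what may be a change in accessibility into a story about the protein's fate.

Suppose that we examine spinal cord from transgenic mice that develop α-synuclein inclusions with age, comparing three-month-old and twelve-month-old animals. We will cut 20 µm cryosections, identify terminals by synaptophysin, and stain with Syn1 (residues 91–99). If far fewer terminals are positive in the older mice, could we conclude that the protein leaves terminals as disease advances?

Departure would be another such story. Older mice have more aggregated protein, and Syn1 recognises the border of the fibril core, which may be enclosed like the site on the envelope protein. We would then overestimate loss with age. This is unproven, and is suspected here from seeded amygdala.

Aggregation may hide the Syn1 epitope, so confirm depletion at a distant one before concluding anything.

1. Stain adjacent series from each mouse with Syn1 and a C-terminal antibody (130–140).
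2. Set each threshold from its own negative control, and check that young mice give similar positive fractions with both.
3. Segment on synaptophysin, average per animal, and report both intensity losses ahead of the counts, which can disagree sharply.
4. Accept a decline with both as support for depletion. Record terminals lost only to Syn1 as possibly masked, and do not call them empty.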